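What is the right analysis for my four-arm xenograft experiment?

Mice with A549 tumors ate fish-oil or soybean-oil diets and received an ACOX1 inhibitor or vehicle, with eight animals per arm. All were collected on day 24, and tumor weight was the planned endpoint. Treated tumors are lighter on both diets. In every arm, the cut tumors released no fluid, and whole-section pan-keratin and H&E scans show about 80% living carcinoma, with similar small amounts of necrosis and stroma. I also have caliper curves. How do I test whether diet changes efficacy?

Go ahead with tumor weight. Size becomes misleading when treatment or diet changes what tumors contain, as can happen when ACOX1 inhibition on fish oil leaves fluid and dead tissue in place of cancer cells. Your tumors were dry and had matching composition across whole sections, so a gram represents about the same amount of cancer in each arm. Multiplying every weight by 0.8 would leave the treatment ratios unchanged.

1. Make a table with one row per mouse, giving diet, treatment and final tumor weight. Account for every randomized animal.
2. Plot the individual weights for all four groups, and check surprising values against the necropsy records. Do not remove a value merely for being extreme.
3. Take natural logarithms of the weights, so that you compare proportional effects.
4. Fit a two-way model containing diet, drug and diet-by-drug interaction. Include baseline volume if your analysis plan called for it. Inspect the residuals for unequal spread and marked skew.
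5. Estimate the drug-minus-vehicle contrast within each diet. Exponentiate each estimate and its confidence limits to obtain a treated-to-control ratio of geometric means. Percent reduction is 100 × (1 − ratio).
6. Use the interaction to judge whether diet changes efficacy. Exponentiated, it is the ratio on fish oil divided by the ratio on soybean oil, so a value below one points to a stronger effect on fish oil. Significance on one diet alone would not demonstrate a difference between diets.
7. Show the caliper curves as supporting data. If you test them, use a model that accounts for repeated measurements of each mouse.

With eight animals per arm, the interaction may be imprecise, so give its confidence interval. Add a sentence stating that composition was similar across groups, and report weight as your primary result, as planned.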